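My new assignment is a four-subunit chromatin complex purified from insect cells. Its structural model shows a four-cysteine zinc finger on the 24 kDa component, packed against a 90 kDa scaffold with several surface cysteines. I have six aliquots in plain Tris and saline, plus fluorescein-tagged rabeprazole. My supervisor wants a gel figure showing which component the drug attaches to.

Those scaffold cysteines beside the finger worry me. The probe binds as a disulfide, so they could strip it off or acquire it, and blocking afterwards would leave me photographing the wrong band. I'll cap them first with fresh N-ethylmaleimide, at 20 mM for 10 minutes at room temperature. Zinc should largely protect the finger's cysteines without preventing probe capture. With the blocker still there, I'll give 1 µM probe just 2.5 minutes, then add non-reducing sample buffer. Protection is untested for this finger, so I'll also check lower doses and none.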